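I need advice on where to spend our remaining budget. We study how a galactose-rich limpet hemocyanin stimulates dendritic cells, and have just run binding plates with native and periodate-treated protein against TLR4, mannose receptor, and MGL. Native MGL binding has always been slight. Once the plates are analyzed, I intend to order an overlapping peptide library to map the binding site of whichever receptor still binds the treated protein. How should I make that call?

Signals from your treated wells come from a protein that still carries sugars. Periodate cleaves vicinal diols and passes over residues such as 3-substituted galactose, possibly leaving them more exposed. MGL binding is thus likely to strengthen as the other two weaken, and your rule would send you looking for a peptide site that may not exist.

Hold the order while you do the following.

1. Repeat the plates with mock-treated protein and graded periodate doses. Exposure of inner residues is only a proposed explanation, and your conditions may shift the outcome.
2. Add GalNAc or EDTA to MGL on the oxidized protein. Suppression by both points to carbohydrate recognition, making this your most useful test.
3. Exclude aldehyde capture by reducing the preparation and by testing MGL on an oxidized nonbinding glycoprotein.
4. Include a PNGase F digest, but don't count unchanged binding as confirmation. O-glycans and N-glycans bearing core α1-3 fucose resist it.

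Buy the library only if you obtain independent evidence of binding to the polypeptide.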